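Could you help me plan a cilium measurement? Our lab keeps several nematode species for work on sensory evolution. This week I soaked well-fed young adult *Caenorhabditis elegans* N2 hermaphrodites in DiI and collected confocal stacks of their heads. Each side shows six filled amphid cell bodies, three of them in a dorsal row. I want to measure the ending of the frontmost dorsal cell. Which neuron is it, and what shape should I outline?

That cell is ASK, and you should outline a single rod-shaped cilium.

Naming by position goes wrong when the familiar map is carried into another species, because homologous neurons can gain or lose dye uptake while the pattern looks unchanged. In *Pristionchus pacificus*, the frontmost dorsal cell is probably ADF, with two cilia on a bulbous base, and the row must be anchored by axon route. Your animals are adult N2, the very strain that the standard map describes, so you can use it directly.

1. Orient each stack and work on one side at a time.
2. Label the dorsal cells ASK, ADL and ASI from front to back.
3. Follow the ASK dendrite toward the amphid channel.
4. Trace its cilium from base to tip in three dimensions, using the calibrated voxel size.

The channel cilia lie close together, so measure only endings that you can separate from their neighbors. If too few qualify, an ASK reporter will give cleaner outlines. The naming itself needs no further experiment.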